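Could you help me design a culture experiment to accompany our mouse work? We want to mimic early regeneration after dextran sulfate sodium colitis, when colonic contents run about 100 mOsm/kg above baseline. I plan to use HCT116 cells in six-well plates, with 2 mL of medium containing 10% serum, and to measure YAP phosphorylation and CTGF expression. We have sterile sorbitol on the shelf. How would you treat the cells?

Your experiment imitates a disturbance of known size, and that size is part of what you have to imitate. Standard stress recipes are usually chosen for strong signals. A gentler challenge may be handled by another pathway altogether, with a different outcome.

Since each millimolar of sorbitol adds about 1 mOsm/kg, your tissue calls for 0.1 M. The recipes you will find mostly use 0.2 to 0.5 M, which activates LATS and adds inhibitory phosphates to YAP. Copy one, and your blot could point the opposite way from the response you hope to model.

That is because YAP's response can reverse with intensity. Twenty minutes at 0.1 M can reduce its phosphorylation and turn its targets up. Findings vary between groups, so treat this as something to establish in HCT116.

Dissolve sorbitol at 1 M in your medium and add 222 µL per well, giving controls the same volume without sorbitol. Lyse after 20 minutes and compare phospho-S127 and phospho-S381 with total YAP. Use sister wells for CTGF and CYR61 transcripts. If phosphorylation falls, knocking out the kinase OXSR1 should abolish the fall, while knocking down NLK, a kinase involved in severe stress, should spare it.

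On the first run, include 0, 0.05, 0.1, 0.2 and 0.4 M at one density. Should 0.1 M give only a slight change, add replicates, because doubling the sorbitol may flip the result.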